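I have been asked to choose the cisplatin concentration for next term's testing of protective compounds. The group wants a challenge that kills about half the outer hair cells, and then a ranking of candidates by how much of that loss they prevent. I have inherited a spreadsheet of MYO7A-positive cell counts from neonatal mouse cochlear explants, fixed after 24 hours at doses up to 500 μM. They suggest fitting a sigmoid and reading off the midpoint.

Before fitting anything, I need to know whether these numbers represent surviving cells. Cisplatin can drain the MYO7A signal from hair cells that are still there, probably by shutting down protein synthesis. At 500 μM, I should expect the spreadsheet to suggest devastation even if nearly every cell remains. Outer hair cells, our chosen endpoint, fade first.

That undermines the sigmoid too. True loss climbs until roughly 250 μM and then almost disappears by 500 μM. I could pick the wrong challenge and later reward a compound merely for keeping cells bright.

So I need recounts, with fresh cultures if necessary. I will combine phalloidin and a nuclear stain with MYO7A and cleaved caspase-3 antibodies. My stacks must reach from the bundles through the supporting cell nuclei, at constant settings, with one additional high-gain MYO7A pass.

The decisive rule is that a bundle or cuticular plate over an intact nucleus earns a count, however dark the cell body. I will enter empty slots as missing and cells with broken nuclei or caspase labeling as dying. Side views will stop me from attributing supporting cell apoptosis to hair cells. I will tabulate cells per 100 μm at matched locations and keep intensity separate.

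How will I know this worked? Both counts should coincide in untreated tissue and diverge wherever the marker has faded. Around 100 μM I should see real death. High-dose sister explants given 24 hours without drug should regain most staining while keeping normal nuclei and the same structural count.

Only then will I choose a dose, from the rising part of the structural loss curve. I will assess candidates after washout as well, because apparent protection can disappear. The evidence behind all this is thin and extends just one day past exposure, so my ranking cannot promise preserved hearing.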